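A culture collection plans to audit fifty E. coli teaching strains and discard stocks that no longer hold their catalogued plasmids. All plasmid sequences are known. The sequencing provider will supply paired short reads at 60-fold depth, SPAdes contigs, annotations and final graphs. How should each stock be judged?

Several of these files derive from one computation. Evidence with a common origin can be unanimous merely because it inherits one mistake. In engineered mice, blotting and sequencing can both overlook an extra normal gene copy, since each reports only local structure.

Here, contigs, annotations and graph would all repeat an assembler's omission, and a sound stock could be thrown away.

SPAdes can lose a complete plasmid, leaving not even a graph node, although the reads suffice to assemble it. Use contigs to confirm presence, but judge apparent absence from trimmed reads, mapped simultaneously to the catalogued plasmid and the strain's assembly. Keep stocks with nearly complete coverage at a plasmid-to-chromosome depth ratio typical of confirmed carriers. Where coverage is weak or patchy, run PCR on the sequenced extract before discarding anything.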